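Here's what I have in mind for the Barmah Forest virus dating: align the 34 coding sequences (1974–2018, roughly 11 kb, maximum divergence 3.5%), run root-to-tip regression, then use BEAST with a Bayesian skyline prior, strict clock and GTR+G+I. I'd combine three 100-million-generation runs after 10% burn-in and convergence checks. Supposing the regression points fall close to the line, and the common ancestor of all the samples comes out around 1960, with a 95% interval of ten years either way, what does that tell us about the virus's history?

It tells us that the lineages you sampled descend from one ancestor that existed around 1950 to 1970, and have diversified fairly steadily since. The tight regression suggests useful temporal signal and makes a strict clock reasonable. Does the rate make sense? Splitting 3.5% between two lineages gives about 1.75% each over 50 to 60 years, so roughly 3 × 10⁻⁴ substitutions per site per year, which suits an alphavirus. And with samples reaching back to 1974, you're only extrapolating about 14 years. The virus itself could be much older, since earlier branches may have died out or gone unsampled, so I'd report 1960 as the origin of the sampled diversity.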